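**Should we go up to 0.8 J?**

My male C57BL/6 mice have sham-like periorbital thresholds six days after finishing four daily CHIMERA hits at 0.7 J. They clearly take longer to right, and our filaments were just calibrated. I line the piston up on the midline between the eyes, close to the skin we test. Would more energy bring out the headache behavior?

**Accepted answer**

Move the impact back over bregma and stay at 0.7 J. Hits roughly 5 mm ahead of bregma can delay righting just as much yet barely change thresholds, even though they land nearer the tested skin. Slow righting only tells you that the mice lost consciousness.

Put ink on the tip to see where it strikes, reposition using external landmarks, and run a bregma group as a positive control beside shams and your present placement. Support for this site effect is still limited, so that comparison also checks it on your rig.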